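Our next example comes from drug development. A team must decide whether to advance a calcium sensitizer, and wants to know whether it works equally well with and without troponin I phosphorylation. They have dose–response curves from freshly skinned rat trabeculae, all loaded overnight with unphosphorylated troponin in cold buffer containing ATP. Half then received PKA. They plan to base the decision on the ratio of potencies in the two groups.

Muscle prepared this way can carry roughly one phosphate per troponin I before anyone adds PKA, probably because its own kinases keep working overnight. Similar potencies might therefore just mean that both groups were phosphorylated. The team should repeat the measurements with lambda phosphatase applied after exchange, so that phosphate has little time to return. Remove ATP and EGTA, then give 3,000 units/mL with 1 mM MnCl₂ for an hour at room temperature. Wash, measure promptly, and repeat after PKA. Trust the ratio only once Phos-tag blots put the baseline below 0.1 mol Pi/mol.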